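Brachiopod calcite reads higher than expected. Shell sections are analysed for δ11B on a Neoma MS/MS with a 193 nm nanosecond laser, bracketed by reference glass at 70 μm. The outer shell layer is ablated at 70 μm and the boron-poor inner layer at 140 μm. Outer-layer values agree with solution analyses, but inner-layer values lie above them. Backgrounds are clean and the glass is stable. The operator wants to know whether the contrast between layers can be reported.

Only the layer ablated with a wider beam than the glass disagrees. On this instrument, carbonate δ11B rises when the sample beam exceeds the standard's. This cause is easily dismissed because plasma-loading models and experience with older spectrometers predict a fall. The pre-cell filter cleans up the background but leaves laser-induced bias.

To confirm the cause, hold the glass at 70 μm and measure a homogeneous carbonate in triplicate at 50, 70, 100 and 140 μm, in a session that resolves shifts below 1‰. Plot δ11B(d) − δ11B(70 μm) against (d/70)². Expect a roughly flat trend below one and a climb above it. Do not correct the shells with this curve, because the evidence covers few carbonates and the slope depends on the material.

To fix the problem, choose a diameter giving about 40 mV of 11B on 10^11 Ω amplifiers in the inner layer. Remeasure both layers and the glass at that diameter, with identical fluence, repetition rate and mode, even if calcite ablates faster. Report the contrast that remains once secondary carbonates agree with their accepted values.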